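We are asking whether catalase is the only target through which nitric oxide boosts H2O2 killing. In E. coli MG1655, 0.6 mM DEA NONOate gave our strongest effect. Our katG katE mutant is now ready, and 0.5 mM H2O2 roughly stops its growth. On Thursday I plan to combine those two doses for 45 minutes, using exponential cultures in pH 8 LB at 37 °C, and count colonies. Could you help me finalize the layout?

Thursday's experiment would probably show little extra killing and lead you to name catalase as the only target, wrongly. NO also sensitizes by stopping respiration, but that effect is complete at about 0.03 mM donor. Raising the dose helps in MG1655 because catalase takes much more NO to inhibit. In your mutant that gain disappears, and protection by the excess NO can cancel what remains.

Make 0.06 mM donor with 0.5 mM H2O2 your main condition, even if that donor dose was unimpressive in MG1655. Around it, lay out every combination of 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. If you have an oxygen electrode, find the lowest dose that halts oxygen consumption in your vessels and cover up to five times that.

Score each pair as I = log10[S(both) / (S(donor) × S(H2O2))], with S the surviving fraction. At 0.5 mM H2O2, expect negative values, meaning sensitization, at 0.06–0.15 mM donor. Report no other detectable target only if the whole grid lacks sensitization.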